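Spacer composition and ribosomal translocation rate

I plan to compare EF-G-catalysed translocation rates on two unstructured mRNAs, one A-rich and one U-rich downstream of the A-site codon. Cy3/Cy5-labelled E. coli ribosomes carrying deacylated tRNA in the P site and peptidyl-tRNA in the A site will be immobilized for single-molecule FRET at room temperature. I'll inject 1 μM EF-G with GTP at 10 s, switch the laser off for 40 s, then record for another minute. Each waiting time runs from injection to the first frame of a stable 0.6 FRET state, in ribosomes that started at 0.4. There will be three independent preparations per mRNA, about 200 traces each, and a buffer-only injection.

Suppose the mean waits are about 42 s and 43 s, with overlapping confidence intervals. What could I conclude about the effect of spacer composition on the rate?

The timescale of the reaction has to be set against that of the observation. At 1 μM, EF-G is in large excess over the immobilized ribosomes, and neither it nor a normal supply of GTP will run out. On unstructured mRNA at room temperature, translocation should take roughly 0.1 to a few seconds, including mixing. The laser, however, is off from 10 s to 50 s. Even with a slow mean wait of 5 s, the fraction of active ribosomes still untranslocated after 40 s would be exp(−8), or about 0.03%.

Almost every active ribosome will therefore already be at 0.6 FRET when recording resumes, and will be assigned a wait of about 40 s. True waits of 0.3 s and 3 s, a tenfold difference, would give the same reading. The extra 2 to 3 s in the means could easily come from a slow minority: 10% of ribosomes switching 25 s into the second recording would add 2.5 s. Subtracting 40 s would therefore not recover the rate of the main population.

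Spontaneous visits to 0.6 FRET could also be scored as translocation, but these are usually brief, so the stability requirement and the buffer injection should deal with them. That control can show that the change depends on EF-G, but it cannot show when the change happened.

Nothing can be concluded about whether spacer composition affects the rate, beyond both mRNAs allowing most scored ribosomes to translocate within about 40 s. The similar means are set by the dark interval. The experiment should be repeated with continuous imaging through the injection at about 50 to 100 ms per frame, with the mixing time measured and bleaching limited by lower laser power and an oxygen scavenger. If events remain too fast to resolve, lower EF-G concentrations or stopped-flow measurements would allow a comparison.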